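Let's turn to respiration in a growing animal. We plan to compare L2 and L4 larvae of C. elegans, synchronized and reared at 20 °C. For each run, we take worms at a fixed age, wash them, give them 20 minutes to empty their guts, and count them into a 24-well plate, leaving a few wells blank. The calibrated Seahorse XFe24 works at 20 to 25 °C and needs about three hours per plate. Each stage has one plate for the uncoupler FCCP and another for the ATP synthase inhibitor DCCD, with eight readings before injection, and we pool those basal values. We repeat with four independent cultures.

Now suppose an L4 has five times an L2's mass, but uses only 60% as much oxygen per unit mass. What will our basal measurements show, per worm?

Oxygen use per worm is mass multiplied by the rate per unit mass, so your assumptions give an L4 five times 0.6, or three times, the consumption of an L2. The question is whether the procedure would distort that ratio.

Pooling separate plates could matter if they had systematically different baselines. However, all eight readings precede injection, so the FCCP and DCCD plates are measuring the same untreated condition. A three-hour wait could let larvae develop or starve before the second run, but you take worms at a fixed age for each run, which removes that difference. Calibration and blanks handle much of the instrumental offset. Temperature could vary within your range, but erasing a threefold difference would take far more than a few degrees, consistently favouring one stage. With similar run temperatures, I would expect only modest scatter.

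The other consideration is loading, since too few L2s give a signal near background and too many L4s can deplete oxygen during a measurement. This would matter only near the instrument's limits, and it would be visible in the oxygen traces. Using roughly three times as many L2s per well should put both stages in the same working range.

You should see basal oxygen consumption about three times higher per worm in L4s than in L2s, and pooling the pre-injection values is reasonable. The lower metabolic intensity of L4s will appear only when you normalise to mass, or to protein as a proxy, where they should come out near 60% of the L2 value.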